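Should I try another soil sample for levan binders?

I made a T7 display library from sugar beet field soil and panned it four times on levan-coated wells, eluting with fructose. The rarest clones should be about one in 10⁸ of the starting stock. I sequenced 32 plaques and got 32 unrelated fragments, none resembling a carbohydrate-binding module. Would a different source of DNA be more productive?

Best answer: Take your existing pool to round eight first. Glycan panning can net just 15-fold per round, even with sugar elution. Four rounds would lift your rarest binder to only one in 2,000, so 32 plaques would miss it about 98% of the time. The rounds required equal log(target odds / starting odds) / log(enrichment per round). For a 10% share, that is log(0.11/10⁻⁸)/log(15), or about six, and seven at tenfold. These rates are tentative, so check yours by panning a known binder diluted in insertless phage.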